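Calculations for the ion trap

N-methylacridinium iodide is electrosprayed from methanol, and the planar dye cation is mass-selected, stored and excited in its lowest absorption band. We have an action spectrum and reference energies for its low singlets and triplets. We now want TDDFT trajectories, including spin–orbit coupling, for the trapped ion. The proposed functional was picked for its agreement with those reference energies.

Iodine bonded to a π system supplies high lone-pair states that dominate spin–orbit coupling, and a functional can fit the bright bands while placing those states far too low.

1. Identify the species being excited, because the bottle's label describes the whole salt. Here iodide is only the counterion, and mass selection removes it.
2. Model the bare cation, which has no iodine lone pairs or C–I antibonding orbitals to benchmark.
3. Keep the proposed functional and proceed, since the ordinary comparison of low singlets and triplets suits this ion.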